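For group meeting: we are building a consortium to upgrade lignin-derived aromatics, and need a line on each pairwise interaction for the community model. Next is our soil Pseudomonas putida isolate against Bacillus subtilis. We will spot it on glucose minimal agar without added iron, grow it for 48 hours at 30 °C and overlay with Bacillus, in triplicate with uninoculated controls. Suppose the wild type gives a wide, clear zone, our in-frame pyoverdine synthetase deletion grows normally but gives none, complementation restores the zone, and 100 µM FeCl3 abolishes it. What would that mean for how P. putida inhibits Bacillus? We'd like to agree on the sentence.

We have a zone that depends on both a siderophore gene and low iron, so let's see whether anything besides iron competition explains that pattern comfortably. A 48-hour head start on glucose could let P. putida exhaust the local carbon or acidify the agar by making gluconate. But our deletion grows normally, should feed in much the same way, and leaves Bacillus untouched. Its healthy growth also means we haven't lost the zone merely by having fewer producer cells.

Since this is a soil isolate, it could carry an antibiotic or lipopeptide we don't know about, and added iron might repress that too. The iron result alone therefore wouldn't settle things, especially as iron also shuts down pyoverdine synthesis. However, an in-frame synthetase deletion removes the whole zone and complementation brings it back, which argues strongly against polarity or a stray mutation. That establishes a required gene, but is pyoverdine the only thing the mutant stops making? We haven't measured that. Biosynthetic machinery can serve more than one product, and siderophores can regulate other secreted compounds. Any inhibitor tied to the pathway in either way would follow pyoverdine through deletion, complementation and iron repression alike, so we could easily name the wrong molecule.

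Attributing the zone to pyoverdine would take purified material reproducing it at realistic concentrations, with the activity staying alongside pyoverdine when the culture is fractionated. Weak inhibition wouldn't explain a wide, clear zone. On the plates described, we should write: "P. putida inhibits B. subtilis on glucose minimal agar through an as yet unidentified factor whose activity requires the pyoverdine synthetase gene and low iron."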